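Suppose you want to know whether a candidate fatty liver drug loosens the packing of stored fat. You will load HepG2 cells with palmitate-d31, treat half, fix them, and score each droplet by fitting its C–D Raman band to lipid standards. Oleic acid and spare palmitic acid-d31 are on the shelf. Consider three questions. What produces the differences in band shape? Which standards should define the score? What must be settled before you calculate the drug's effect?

1. Labeled chains enter droplets, where ordered packing gives a narrow, low-wavenumber band. Disorder broadens it and shifts it upward.

2. Choose the phospholipids DOPC and DPPC-d62 at ratios of 0–8. In fixed HeLa cells they cover nearly everything, with palmitate-loaded droplets resembling almost pure DPPC-d62. Oleic/palmitic-d31 mixtures vary with ratio but never match those droplets.

3. HepG2 cells could differ, so overlay your most and least ordered droplets on both series at your imaging temperature. If the phospholipids match, score the drug against them, reporting droplets beyond the series as out of range.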